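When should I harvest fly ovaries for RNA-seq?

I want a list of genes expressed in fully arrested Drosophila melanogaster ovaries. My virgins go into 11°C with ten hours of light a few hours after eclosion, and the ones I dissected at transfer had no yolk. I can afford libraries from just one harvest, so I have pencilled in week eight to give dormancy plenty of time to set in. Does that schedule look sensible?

Best answer: Aim for week three, and confirm that date by dissection before sequencing. Deep arrest is temporary. Expect yolk in roughly half your females at weeks 1–2, in the fewest near week 3, and in about half again by weeks 6–9, even without warming. Week-eight libraries would probably mix arrested and developing ovaries.

That timing rests on limited evidence, so pilot your own strain. Dissect four vials of ten at each of weeks 0, 1, 2, 3, 4, 6 and 9, then harvest when the fewest females have any egg chamber at stage 8 or beyond.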